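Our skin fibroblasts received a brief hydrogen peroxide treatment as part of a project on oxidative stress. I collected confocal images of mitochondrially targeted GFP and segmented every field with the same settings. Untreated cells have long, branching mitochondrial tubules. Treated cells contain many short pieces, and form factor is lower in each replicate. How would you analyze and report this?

These scores come from outlining each fluorescent object and calculating perimeter²/(4π × area), which is 1 for a circle and much higher for a branched tubule. When controls are round dots, budding can lift the score during fission, and an independent size measurement is needed to establish direction.

Your controls are tubular, so breakup should lower the score, and the usual reading applies. Average by cell, compare conditions across independent replicates, and show representative images. Report that peroxide fragmented the network. You do not need electron microscopy for that conclusion.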